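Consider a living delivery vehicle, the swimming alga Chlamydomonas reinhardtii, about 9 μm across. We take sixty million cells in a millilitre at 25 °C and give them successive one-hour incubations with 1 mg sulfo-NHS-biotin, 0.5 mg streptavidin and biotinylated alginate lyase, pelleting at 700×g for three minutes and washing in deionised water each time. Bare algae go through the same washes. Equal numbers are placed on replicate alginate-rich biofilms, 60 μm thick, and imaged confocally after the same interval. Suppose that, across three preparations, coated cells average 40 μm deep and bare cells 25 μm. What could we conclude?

If the apparent gain in penetration proved misleading, the cause would have to lie in something the washed, bare algae do not share. The first candidate is the coupling chemistry, since sulfo-NHS-biotin labels flagella as well as the cell wall and could impair swimming. However, a protein layer roughly 10–20 nm thick adds under one percent to the radius and drag of a 9 μm cell. Flagellar damage is more plausible, but it would tend to make coated cells shallower. Any such cost has evidently been outweighed.

A second candidate is free lyase carried over from coating, which could soften the matrix and give the bound enzyme undeserved credit. If each wash leaves roughly 20–50 μL of a millilitre, it dilutes free enzyme twenty- to fiftyfold, and two or three washes leave a fraction of a percent at most. That residue would be spread over the whole biofilm, while bound enzyme is concentrated exactly where a cell meets the matrix. Carryover is unlikely to dominate.

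The third is that biotin and streptavidin might reduce sticking, letting cells travel farther without digesting anything. Bare controls cannot reveal this. Yet these cells are much larger than the mesh of an alginate matrix, so reduced adhesion would help mainly along existing channels, whereas cleaving alginate removes the obstacle itself. Surface changes could contribute, but are a less likely source of an extra 15 μm.

The supported conclusion is that the lyase coating improves penetration under these conditions, by about 60%, taking the average cell from roughly two-fifths to two-thirds of the way through the biofilm. Local alginate degradation is the likeliest explanation, although a specific claim about catalysis would need a coat of inactive lyase for comparison. The result does not show that swimming speed is unchanged or that the biofilm is cleared.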